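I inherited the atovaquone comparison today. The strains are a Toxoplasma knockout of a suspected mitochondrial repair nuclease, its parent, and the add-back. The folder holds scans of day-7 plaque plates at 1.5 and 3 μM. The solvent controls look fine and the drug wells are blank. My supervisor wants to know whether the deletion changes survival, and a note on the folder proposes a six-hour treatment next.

Do those blanks actually mean death? A knockout with damaged mitochondria could be alive and growing too slowly to clear anything in seven days. Six hours of drug might give me plaques, but I would be measuring recovery from washout. What I need is a later endpoint.

I'll keep both doses, give 500 parasites per well 4–5 hours to invade, then aspirate and leave them in drug for roughly twelve days. I'll also seed spares to check for healthy vacuole clusters on days 5 and 7. The twelve-day figure has support from only one lineage, so those spares will settle when I fix the three strains together.

Solvent controls get their own plates, fixed by day 7 while still countable. One extra drug set comes down on day 5 to catch fast growth. I'll count under the stereomicroscope, tiny plaques included, and report 100 × drug plaques / solvent plaques per strain with both dates. If plaques only emerge late, I'll read that as suggesting tolerance.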